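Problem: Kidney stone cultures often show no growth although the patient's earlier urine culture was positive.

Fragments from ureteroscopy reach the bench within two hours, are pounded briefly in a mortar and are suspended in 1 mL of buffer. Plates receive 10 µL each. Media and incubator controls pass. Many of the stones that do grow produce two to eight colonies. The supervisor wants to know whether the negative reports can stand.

Two to eight colonies means just 200–800 CFU/mL, barely above the 100 CFU/mL limit. Similar stones could give empty plates simply because the mortar left their organisms inside coarse particles, so some negatives are doubtful.

Reprocess retained material by bead beating. Seal it in a reinforced tube with metal beads and 1 mL of sterile buffer, run once for 15 seconds at around 8,000 rpm, and plate as before alongside a blank. The improved release appears to outweigh any killing. How much you will recover is uncertain, so run equal-weight portions of incoming stones both ways.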